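Identical conditions favour whichever candidate happens to be most at home in them. I met this twice in today's reading.

Newborn mouse pituitary cells form organoids little better than adult cells in the rich medium devised for adults. Omit several supplements and the newborn cells pull far ahead, possibly because they already make some of those factors themselves.

Lung cells derived from stem cells lose identity markers when given the supporting fibroblasts that cells taken from lungs require. Culturing both alike therefore understates their resemblance, and the derived cells are better judged without fibroblasts.

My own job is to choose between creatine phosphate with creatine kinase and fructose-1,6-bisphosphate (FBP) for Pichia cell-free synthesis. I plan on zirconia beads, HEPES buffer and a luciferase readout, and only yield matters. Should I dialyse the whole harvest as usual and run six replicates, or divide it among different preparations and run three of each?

The first design imposes one treatment on candidates with different needs, so it may pick the winner for me. Dialysis corresponds to the adult medium or the fibroblasts, and FBP to the disadvantaged cells. Here, though, the harm is probably a subtraction: FBP needs glycolysis and its small molecules, while the kinase system is self-contained. I would underrate FBP.

So I'll divide the harvest, leave half undialysed and unfiltered, and test both sources in both halves at 20 mM with 35% lysate. In crude Pichia lysate FBP can yield about double, though the evidence is thin. Restoring NAD and phosphate apparently won't replace that crude half, where added NAD can even reduce yield.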